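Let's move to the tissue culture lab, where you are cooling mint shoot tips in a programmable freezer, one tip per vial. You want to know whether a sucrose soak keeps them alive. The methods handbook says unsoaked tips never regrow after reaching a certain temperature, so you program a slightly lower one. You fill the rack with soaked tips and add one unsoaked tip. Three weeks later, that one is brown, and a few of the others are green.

Would they have been green anyway? You can't tell. The handbook's "never" might mean one tip, and your colder program could leave half alive with no soak at all. Your brown control would then be a coin toss. So until many unsoaked tips have consistently died in your freezer, plan on some surviving. Assign vials at random to equal groups and cool them together. Six each is the bare minimum, and you need about 26 each to separate 90% from 50%. The evidence for sucrose lies in the difference between those groups.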